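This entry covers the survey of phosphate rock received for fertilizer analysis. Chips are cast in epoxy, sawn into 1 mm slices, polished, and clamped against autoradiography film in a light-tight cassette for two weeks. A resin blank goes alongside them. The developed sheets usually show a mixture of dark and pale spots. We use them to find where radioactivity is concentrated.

Read these sheets in the ordinary way. Air pockets in slices thicker than about 100 µm can imitate weak sources in high-voltage gas detectors, where they are recognized by counts that rise for hours and then level out. Film is exposed without an applied voltage, so that concern does not apply to our slices.

1. Inspect the film over the blank, because it shows how much darkening comes from fog, resin, and handling.

2. Record every spot clearly darker than that background. Include pale ones, since small or less active grains give less exposure.

3. Lay the film image over a photograph of the slice, matching the outlines, so that each spot can be assigned to a grain or band.

4. Map the elements in representative areas, because darkening alone does not identify the emitter. Keep the slice at its present thickness, as further grinding could remove the grains just located.

5. Log the positions, thickness, and exposure time so that batches can be compared. Describe the result as a near-surface survey, because rock absorbs much of the radiation from deeper grains.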